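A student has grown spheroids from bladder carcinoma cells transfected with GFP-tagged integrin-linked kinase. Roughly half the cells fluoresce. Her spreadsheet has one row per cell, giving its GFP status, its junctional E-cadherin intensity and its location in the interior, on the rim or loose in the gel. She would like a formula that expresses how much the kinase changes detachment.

Begin with what determines whether a cell leaves. Let b be its probability of detaching in a spheroid transfected with GFP alone. In a kinase spheroid, a dark cell lives among expressing cells, which shifts its probability by n. A green cell's probability shifts by e, combining its own expression with its surroundings. Writing D for number detached over number counted, we expect:

D(dark, kinase) = b + n

D(green, kinase) = b + e

If a fraction f of cells is green, then:

D(all, kinase) = b + fe + (1 − f)n

Subtracting dark from green within the spheroid yields e − n. Whenever n > e > 0, this is negative although every cell has become likelier to leave. The internal comparison therefore has the wrong sign. The ratio (b + e)/(b + n) fails likewise, and dividing by the control's own ratio, here b/b, repairs nothing.

Kinase spheroids alone cannot reveal b. The student must grow separate GFP-only spheroids, matched for size and transfected fraction, and classify their cells identically. Pairing like classes also allows for green and dark cells having different baselines:

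Overall effect = D(all, kinase) − D(all, control)

n = D(dark, kinase) − D(dark, control)

e = D(green, kinase) − D(green, control)

These differences remain defined when b is zero. She should compute them once per independent transfection, choose the replicate number from pilot variability, and present the overall effect first.

The same algebra governs E-cadherin, so she needs the same three contrasts at matched positions and imaging settings, without scaling to dark neighbors. Adding vimentin and N-cadherin catches partial transitions in which E-cadherin persists.

Finally, the derivation assumes that dark cells never expressed the kinase. The limited imaging evidence for neighbor effects leaves that unproven. She can test it by mixing labeled, never-transfected cells into both kinds of spheroid and comparing their detachment.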